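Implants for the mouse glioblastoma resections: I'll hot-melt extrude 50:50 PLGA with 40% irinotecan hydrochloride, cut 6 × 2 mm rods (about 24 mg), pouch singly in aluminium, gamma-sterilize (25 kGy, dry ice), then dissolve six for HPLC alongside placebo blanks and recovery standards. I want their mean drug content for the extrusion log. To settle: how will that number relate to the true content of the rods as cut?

The recovery-corrected mean should match the as-cut content, nominally 9.6 mg of irinotecan hydrochloride per rod. The assay follows irradiation, though, so radical damage to the drug could make it read low. A 25 kGy dose deposits 25 J/g, which at typical radiolytic yields alters roughly 5–10 µmol of material per gram, against about 600 µmol of drug. Even if all of that fell on irinotecan, the loss would be only about 1–2%, and the polymer takes a share while the cold, dry matrix limits radical movement. PLGA chain scission could affect release, but that is irrelevant to fully dissolved rods. I'll log the mean and SD as the as-cut content, good to ordinary assay and sampling error.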